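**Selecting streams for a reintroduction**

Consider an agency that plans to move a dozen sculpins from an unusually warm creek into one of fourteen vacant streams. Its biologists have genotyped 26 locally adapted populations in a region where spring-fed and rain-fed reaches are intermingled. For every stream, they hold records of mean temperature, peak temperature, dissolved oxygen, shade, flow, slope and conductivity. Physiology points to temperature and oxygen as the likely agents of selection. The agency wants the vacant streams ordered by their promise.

The geometric genomic offset weights environmental differences by their effects on allele frequencies. Those weights are hard to estimate jointly here, because warm streams also tend to be unshaded and low in oxygen. With so few populations, a joint model may predict establishment less well than unweighted environmental distance.

When the likely drivers have been measured, estimate each variable's effects in its own latent factor mixed model. Shared signal is then counted more than once, but the coefficients are steadier.

Standardize the variables, extend that scaling to the vacant streams, and choose the number of factors from genetic principal components. Fit the seven models to all L filtered SNPs and place their coefficient vectors side by side in B. For a vector d of differences between creek and destination, calculate

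offset = dᵀBᵀBd/L.

Use the whole matrix, since adding single-variable offsets discards the off-diagonal terms. Smaller offsets indicate better prospects.

The advantage has yet to be confirmed in real introductions. Judge confidence by removing each population in turn and comparing with distance-based rankings.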